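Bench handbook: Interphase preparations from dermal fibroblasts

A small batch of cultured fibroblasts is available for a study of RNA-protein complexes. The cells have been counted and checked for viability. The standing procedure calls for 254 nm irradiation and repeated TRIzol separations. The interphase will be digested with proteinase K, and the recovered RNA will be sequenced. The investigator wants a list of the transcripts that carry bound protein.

A hasty switch to formaldehyde would fix a loss this experiment does not suffer. Mild fixation helps when scarce samples must yield protein, because UV links few bound molecules. Here the readout is RNA, and a few crosslinks suffice to retain a transcript.

1. Irradiate at 400 mJ/cm² as usual, since this captures direct contacts.
2. Perform three separations, keeping the interphase, to remove free RNA.
3. Digest with proteinase K and purify the released RNA for sequencing.
4. Process uncrosslinked cells alongside to measure background carryover.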